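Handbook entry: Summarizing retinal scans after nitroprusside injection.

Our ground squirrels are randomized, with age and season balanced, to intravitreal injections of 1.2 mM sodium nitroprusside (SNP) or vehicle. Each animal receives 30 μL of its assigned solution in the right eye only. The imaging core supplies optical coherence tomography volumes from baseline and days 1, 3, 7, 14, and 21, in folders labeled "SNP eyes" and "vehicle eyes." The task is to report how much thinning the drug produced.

A hasty report might call the difference between these folders an underestimate, on the grounds that SNP can damage vehicle eyes. That concern, which rests on limited evidence, arises when the vehicle eye belongs to an animal given a damaging dose on the other side. Our vehicle eyes belong to squirrels that never received SNP, so the ordinary comparison between groups is right.

1. Match every scan to its animal and assigned solution. Each squirrel contributes one injected eye, so the observations are independent and there is no pairing between folders.

2. Code the files before grading. Knowing the treatment can influence where a grader places an indistinct layer boundary.

3. Register each volume to its baseline and measure outer retinal thickness at several fixed locations. SNP lesions are patchy, and a single slice can miss them.

4. Use day 21 as the endpoint, with day 14 as supporting information. Earlier scans can show distortion that makes thickness a poor guide to tissue loss.

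5. Average the locations and calculate 1 − endpoint thickness/baseline thickness for each injected eye. This allows for differences in starting thickness.

6. Subtract the vehicle group's mean loss from the SNP group's mean loss, and give a two-sample confidence interval. The subtraction removes changes due to injection and elapsed time. It cannot remove drug damage, because the vehicle animals were never exposed.

7. Keep nonresponders in the analysis, and report outer band integrity, lesion extent, and the number of affected eyes. A mean alone can hide severe local lesions.

8. Report the estimate without adjustment. Any injury to the left eyes of SNP animals would be a separate finding, since those eyes do not enter this calculation.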